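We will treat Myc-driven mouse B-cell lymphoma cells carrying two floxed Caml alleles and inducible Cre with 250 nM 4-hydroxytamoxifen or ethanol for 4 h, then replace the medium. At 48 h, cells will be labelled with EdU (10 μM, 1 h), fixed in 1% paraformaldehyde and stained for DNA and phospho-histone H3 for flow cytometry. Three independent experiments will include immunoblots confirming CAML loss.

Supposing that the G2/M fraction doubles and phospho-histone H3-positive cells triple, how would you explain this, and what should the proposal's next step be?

Let's put the two numbers side by side. DNA content lumps G2 with mitosis, while phospho-histone H3 picks out mitosis. If the 4N pool doubles and mitotic cells triple, the mitotic share of that pool rises by half. So we have cells entering mitosis and probably leaving slowly. Faster cycling would hardly double that pool, and EdU lets us check.

Could the induction itself do this? Our ethanol control lacks both drug and active Cre. Four hours at 250 nM is well below the usual micromolar toxicity of 4-hydroxytamoxifen. Cre deserves more thought, because it can damage DNA in lymphoma cells. But that damage typically holds cells in G2 and lowers phospho-histone H3. To explain our result, it would have to triple mitotic cells 44 hours after a brief pulse, which is possible but less likely.

Our best reading is that CAML loss delays progression through mitosis, possibly with some G2 delay too. Next we should locate the defect by live imaging from nuclear envelope breakdown through cytokinesis, with spindle and chromosome staining to distinguish alignment, segregation and division failures. Including CAML re-expression and identically treated Cre-positive cells with an unfloxed allele would confirm the attribution.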